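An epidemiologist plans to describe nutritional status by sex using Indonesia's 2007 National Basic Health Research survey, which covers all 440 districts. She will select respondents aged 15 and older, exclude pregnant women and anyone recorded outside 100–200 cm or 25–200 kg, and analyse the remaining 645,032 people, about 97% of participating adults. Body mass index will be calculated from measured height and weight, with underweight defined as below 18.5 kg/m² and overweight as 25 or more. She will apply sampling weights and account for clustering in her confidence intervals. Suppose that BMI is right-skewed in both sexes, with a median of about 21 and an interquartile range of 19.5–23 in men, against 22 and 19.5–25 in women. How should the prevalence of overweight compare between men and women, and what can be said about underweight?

The prevalences can be approached by locating each cutoff relative to the quartiles, taking these to be the survey-weighted values.

In women, the upper quartile is 25, exactly the overweight threshold, so about a quarter are overweight. In men, the upper quartile is 23, so a quarter lie above 23 and fewer reach 25. The exact share depends on the tail. As a rough estimate, the gap from the male median to the upper quartile is 2 units, and 25 lies twice that distance above the median. A normal curve would leave about 9% beyond that point, and right skew would raise this somewhat, to roughly 10–15%. For men to match women, almost every man above 23 would have to be at 25 or more, which is implausible for a smooth BMI distribution.

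For underweight, both sexes have a lower quartile of 19.5. The cutoff of 18.5 lies below this, so fewer than a quarter of either sex are underweight. Equal lower quartiles do not guarantee equal prevalence, because that depends on how the bottom quarter is spread. Women's higher median also does not imply less underweight. Their distribution is wider, so they could have as much or more, and the direct weighted count below 18.5 will settle it.

The exclusions remove only about 3% of participants, far too few to erase the overweight gap, and a sample this large should give narrow confidence intervals even after allowing for clustering.

Overweight should therefore be clearly more common in women, at about 25% against roughly 10–15% in men. Underweight is below 25% in both sexes and may well be of similar size, but these summaries do not establish its exact prevalence or which sex has more.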